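Dear student,

A slice of the mouse brain's clock runs slower when given extra CRY1 protein. Yet it slows less if its reporter is luciferase fused to CRY1's partner, PER2, although untreated rhythms look similar. The fusion possibly changes how the partners meet, though other differences between mouse lines could contribute.

Chemists meet something similar when they hang Alexa647 on a small inhibitor of the enzyme BACE1. Even on an exposed linker, the dye costs much of the potency, perhaps through its shape and charge. In both cases, a seemingly harmless reporter sits on something that must fit against a partner. Now to your project.

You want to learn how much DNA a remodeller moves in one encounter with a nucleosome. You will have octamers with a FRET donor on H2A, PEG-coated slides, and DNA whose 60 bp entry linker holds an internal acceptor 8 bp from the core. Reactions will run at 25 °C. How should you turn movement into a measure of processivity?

Your labelled DNA must also fit against a partner as it is pulled onto the histones. A normal starting signal, like the untreated rhythm, says little about that step. The dye can impede sliding, probably by getting in the way, so a gradual rise and sudden reset may be a failed attempt. You would then underestimate how far the enzyme normally goes. Not every lab sees this, so find out whether you do.

Begin with a native sliding gel, comparing product positions and fractions shifted for your construct, an unlabelled one and an exit-labelled one under matched conditions. If yours falls short, take no processivity from its resets. Measure steps with the exit dye, and keep the 60 bp entry linker.

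Neither of my examples would warn you that binding without ATP can give half the rise, with resets just as common. Record nucleosomes alone, with enzyme, and with enzyme plus a non-hydrolysable analogue, and count as motor activity only what ATP adds.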